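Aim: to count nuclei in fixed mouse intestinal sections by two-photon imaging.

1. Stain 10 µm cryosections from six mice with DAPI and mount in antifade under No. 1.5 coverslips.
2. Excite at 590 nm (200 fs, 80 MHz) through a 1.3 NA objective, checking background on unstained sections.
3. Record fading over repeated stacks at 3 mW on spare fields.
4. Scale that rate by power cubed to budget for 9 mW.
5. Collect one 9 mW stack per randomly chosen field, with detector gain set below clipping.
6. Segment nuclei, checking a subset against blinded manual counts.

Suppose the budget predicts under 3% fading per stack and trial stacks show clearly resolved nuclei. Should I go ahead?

Two things catch the eye here, the short wavelength and the cubic extrapolation, so let's take them in turn. Two photons at 590 nm supply the energy of one at about 295 nm, well to the blue of DAPI's main absorption peak. DAPI can still absorb there and relax to its usual emitting state. We may also excite tissue autofluorescence, but the unstained sections check that, and clearly resolved nuclei show that the optics and contrast are adequate. Ultraviolet-like DNA damage would worry us in living cells, but this tissue is fixed.

The fading budget is less certain. Two-photon fluorescence rises with power squared, but bleaching can rise more steeply because excited molecules absorb further photons. A cube is a reasonable allowance, though it is not a guaranteed ceiling. Tripling the power gives a factor of 27 under that assumption, compared with 81 for a fourth power and 243 for a fifth. As rough estimates, our predicted 3% could therefore become 9% or a little over 20%.

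Would that change the answer we care about? We are counting brightly stained objects, with only one stack per field, and the fading measurements use spare fields. Two-photon bleaching is also concentrated near the focal plane, so deeper nuclei receive little exposure before we reach them. A nucleus that dims by a fifth should remain countable. Such a loss would matter for measuring DNA content or following intensity over time, but we are doing neither.

Crowded epithelial nuclei are a likelier source of error, since segmentation can merge neighbours. The high numerical aperture, thin sections and unclipped signal all help, and the manual comparison tests that failure directly.

The fading estimate could be low, but I'm fairly confident that it poses little risk to the counts, particularly given the clear trial stacks. We should go ahead as planned.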